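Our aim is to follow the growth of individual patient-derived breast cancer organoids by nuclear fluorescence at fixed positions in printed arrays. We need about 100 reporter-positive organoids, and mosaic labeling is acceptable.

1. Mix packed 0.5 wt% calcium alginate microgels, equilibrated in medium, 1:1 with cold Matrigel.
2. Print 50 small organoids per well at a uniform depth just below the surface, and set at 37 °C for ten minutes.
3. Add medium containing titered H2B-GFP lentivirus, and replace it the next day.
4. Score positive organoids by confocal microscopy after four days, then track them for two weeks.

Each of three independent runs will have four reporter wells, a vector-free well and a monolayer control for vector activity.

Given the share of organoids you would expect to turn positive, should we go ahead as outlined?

Four reporter wells of 50 organoids across three runs give 600 organoids, so about one in six must turn positive to reach 100. Since mosaic labeling is acceptable, each needs only some of its cells transduced. That is a much easier requirement than labeling most cells.

My main concern is adding virus after the gel has set. Lentiviral particles are roughly 100 nm across, move poorly through Matrigel and lose activity over hours at 37 °C. This is why organoids are usually transduced in suspension before embedding, and the monolayer control cannot show whether virus reaches them.

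However, the poor access expected in an ordinary dome depends on most organoids lying beneath a substantial thickness of gel. Yours all sit just below the surface. Diffusion time rises with the square of distance, so a tenfold shorter path takes about a hundredth of the time. The particles probably will not enter the alginate beads, but they can pass around them, and the medium carried in with the packed microgels should somewhat dilute the Matrigel between them. With overnight exposure, I do not see a good reason to carry the pessimism about domes over to this geometry.

The organoids themselves also look suitable. Small ones expose a large share of their cells, and lentivirus does not require those cells to be dividing. Even if only a tenth of twenty exposed cells were transduced independently, nearly nine organoids in ten would contain a labeled cell. Those numbers are illustrative, but they show how modest efficiency per cell can give a high yield per organoid.

Four days should be enough for H2B-GFP to appear, and an integrated reporter should pass to daughter cells over the two weeks. Nuclear localization and the vector-free well make confusion with autofluorescent debris unlikely, while the monolayer would reveal an inactive vector. Labeling beforehand would add handling of fragile material to achieve a uniformity you do not need.

I would expect a substantial share to turn positive, quite plausibly more than half. I am unsure of the exact figure because patient lines vary in susceptibility, but reasonably confident that it will exceed one in six. Go ahead as outlined.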